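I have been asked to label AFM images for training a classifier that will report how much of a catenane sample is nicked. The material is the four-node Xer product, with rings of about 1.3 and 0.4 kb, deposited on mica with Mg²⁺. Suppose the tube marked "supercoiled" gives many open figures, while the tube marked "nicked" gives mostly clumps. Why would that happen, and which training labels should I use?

I shouldn't assume swapped tubes, because these catenanes can look that way. The cause is unsettled. Linking may induce a positive loop that folds the nicked ring but is opposed by negative supercoiling. Relaxed, entangled DNA might also simply bunch its crossings.

Labelling by openness could train the classifier backwards. I need nicked and mock-treated halves of one supercoiled preparation, identically cleaned, gel-verified and identically deposited. I'll score about 100 molecules each, blind, across three depositions, keeping the clumps. My labels will come from the gel.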